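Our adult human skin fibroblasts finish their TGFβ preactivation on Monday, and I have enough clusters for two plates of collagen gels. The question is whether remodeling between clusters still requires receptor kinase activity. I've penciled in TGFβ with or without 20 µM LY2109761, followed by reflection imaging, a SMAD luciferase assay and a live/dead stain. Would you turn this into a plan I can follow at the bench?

Replace the single dose with a concentration series scored on remodeling, and add wells that receive only the inhibitor. LY2109761 inhibits remodeling at around 2 µM, but at your intended dose it can switch on ERK about as strongly as TGFβ does and cause remodeling itself. Your luciferase and live/dead results would look perfect while you wrongly dismissed the receptor.

1. Put vehicle and TGFβ-only wells on both plates. You need a clear gap between them, and even preactivated cells generally need continued stimulation to remodel strongly.

2. Give the treatment wells 0.25, 0.74, 2.2, 6.7 or 20 µM. Bring every well to the same DMSO level, no higher than 0.2%. If you run short of clusters, prioritize about 2 and 5 µM. Don't compromise on 10 µM, because the rebound has no well-defined threshold.

3. Wait 90 minutes, then add TGFβ to half the wells at each dose. The other half will tell you whether the drug alone pushes remodeling above baseline, so watch 20 µM especially.

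4. Image at 72 hours. Use an identical cell-free region between clusters 900 µm apart, and average its intensity through the stack.

5. Work out (T − D)/(T − C) from your TGFβ-only (T), combined treatment (D) and vehicle (C) readings. Plot these inhibition values unfitted so that any reversal stays visible.

6. Add a phospho-ERK and total ERK blot to your planned checks. Settle on the lowest dose giving silent SMAD and reduced remodeling with no ERK increase or cell loss.

7. If the top dose remodels, go lower before drawing conclusions. You can then try it with a nontoxic dose of PD0325901 to test MEK dependence. That also blocks TGFβ's effect, so your series and drug-only wells remain essential.

This guidance has little replication behind it, and the ERK evidence comes from 2D cultures. Trust your own curve if its optimum differs.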